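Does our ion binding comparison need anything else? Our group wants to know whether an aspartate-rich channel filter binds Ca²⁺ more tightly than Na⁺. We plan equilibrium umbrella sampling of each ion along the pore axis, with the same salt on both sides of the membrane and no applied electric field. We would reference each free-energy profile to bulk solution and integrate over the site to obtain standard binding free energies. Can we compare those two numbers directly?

Yes, provided that both calculations converge and use the same site definition and standard state.

There is a known trap in a neighboring kind of calculation, where people drive a salt mixture through a pore and count which ions emerge. Raising the voltage to speed up that count can wipe out the preference. A charge-scaled CaV1 model, for instance, goes from strongly favoring calcium at 100 mV to passing the two ions about equally at 200 mV.

You apply no field, so there is no raised voltage to distort your comparison. The umbrella restraints do bias the sampling, but you remove that known bias when you reconstruct the profiles. Adding runs at two voltages would address a transport question that you have not asked.

Do the ordinary checks. Confirm that neighboring windows overlap, account for any lateral restraints, and estimate errors from independent repeats. Then subtract the sodium binding free energy from the calcium one, and report tighter calcium binding if the difference is negative by clearly more than its uncertainty.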